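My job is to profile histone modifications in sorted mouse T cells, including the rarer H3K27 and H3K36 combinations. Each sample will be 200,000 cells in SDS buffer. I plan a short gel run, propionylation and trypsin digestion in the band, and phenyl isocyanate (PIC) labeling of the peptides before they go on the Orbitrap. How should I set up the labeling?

Cell number is the obvious worry, but 200,000 is twice the rough requirement for full coverage of that peptide.

What I should think about is the route by which the sample reaches the reaction. A dose that suffices for clean material needn't suffice for an extract, where other substances may compete for the reagent. If conversion stops partway, one analyte becomes two species, each with only part of the material.

My peptides will have come out of polyacrylamide, while the handiest recipe, 3 µl of 1% PIC for an hour, belongs to in-solution digests. On gel extracts it leaves an appreciable fraction unlabeled. Carryover may be using up the PIC, though that is untested. My labeled peaks would shrink, and I could report a rare combination as missing. Nor can I count on simply waiting longer, since the improved conditions raise concentration and time together.

So I'll extract with 50% and then 100% acetonitrile, leaving out formic acid, which impairs labeling. I'll concentrate below 3 µl, make up to 9 µl with water, and add 1 µl of 1 M triethylammonium bicarbonate for pH 8.5. In the hood, I'll freshly mix 5 µl of PIC with 95 µl of acetonitrile, add 3 µl of this 5% stock, and incubate for 90 minutes at 37 °C. These conditions come from one laboratory, so spare cells will go through first, searched with PIC as a variable modification.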